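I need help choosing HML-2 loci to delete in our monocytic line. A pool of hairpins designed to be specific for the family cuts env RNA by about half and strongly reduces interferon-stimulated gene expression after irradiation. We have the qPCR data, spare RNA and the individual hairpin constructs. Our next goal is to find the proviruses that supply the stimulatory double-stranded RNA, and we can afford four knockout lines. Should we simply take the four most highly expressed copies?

Before spending that budget, find out whether HML-2 was the only family that fell. Targeting it can lower distant endogenous retroviruses, conceivably through reduced interferon or NF-κB drive on their promoters. The evidence is narrow and the mechanism unsettled, but you could end up deleting loci that supply little of the RNA you want.

1. Select about five other expressed or radiation-inducible families, including some with no hairpin match. If you lack expression data, begin with HERV9NC, HERV4 and HERVK3.
2. Align and cluster each family's copies, and put primers in conserved stretches that cannot amplify HML-2.
3. Assay your spare RNA, then each hairpin alone in resting and irradiated cells, with controls lacking reverse transcriptase.
4. Determine 2^(−ΔΔCt) from reference genes and the non-targeting control. Treat a family as unaffected only if its confidence interval excludes a drop that would matter.

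If the panel holds steady, HML-2 loci are reasonable candidates, although untested families remain open. If it falls, immunoprecipitate double-stranded RNA and quantify each affected family against input, using strand-specific reverse transcription. Let those results decide which families enter your deletion shortlist.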